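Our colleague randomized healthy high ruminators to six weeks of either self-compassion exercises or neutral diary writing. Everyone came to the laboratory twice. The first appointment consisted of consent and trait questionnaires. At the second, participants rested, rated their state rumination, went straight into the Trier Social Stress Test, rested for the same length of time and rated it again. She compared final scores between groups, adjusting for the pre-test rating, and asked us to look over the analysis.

Two appointments six weeks apart would call for caution if both included the stress test. On a repeat exposure, reliable rumination increases over an early resting baseline can all but disappear, although heart rate and distress still climb. A long gap between baseline and stressor adds ambiguity, since scores can drift down in the meantime and conceal a rise.

Here the first appointment involved only paperwork. Participants met the panel once, so there is no second response to worry about. Their baseline also followed rest and came directly before the test, leaving no interval that another rating would need to cover.

Her analysis is appropriate as it stands. She should regress the final score on group and the pre-test score, then report the adjusted group difference with its confidence interval. As in any induction experiment, she should show raw means before and after stress and confirm that rumination itself rose in the diary group. Randomized groups with a single exposure are well suited to asking whether the exercises blunt that rise.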